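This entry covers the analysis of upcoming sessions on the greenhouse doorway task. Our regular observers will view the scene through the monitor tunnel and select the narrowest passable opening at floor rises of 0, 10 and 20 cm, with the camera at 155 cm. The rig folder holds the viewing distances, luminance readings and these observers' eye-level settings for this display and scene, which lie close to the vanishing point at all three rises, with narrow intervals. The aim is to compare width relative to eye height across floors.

1. Use geometric eye height. It can misrepresent a tunnel-viewed scene when observers place their eye level away from the vanishing point or shift it upward with the floor. The settings on file show neither at the rises in use, so no further measurement is needed.
2. Set up the rig at the recorded distances, so that the picture has its intended perspective.
3. Subtract each rise from the camera height, giving 155, 145 and 135 cm. These are the heights of the viewpoint above the floor on which the doorway stands.
4. Average each observer's selected widths at each rise, in scene centimeters. Width and height must share a unit for their ratio to make sense.
5. Divide each average by the matching height from step 3, which expresses the opening in eye heights.
6. Calculate the differences between floors within each observer, since people differ in build and caution. Report the ratios and their mean differences with confidence intervals, and cite the filed settings as the basis for the divisor.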